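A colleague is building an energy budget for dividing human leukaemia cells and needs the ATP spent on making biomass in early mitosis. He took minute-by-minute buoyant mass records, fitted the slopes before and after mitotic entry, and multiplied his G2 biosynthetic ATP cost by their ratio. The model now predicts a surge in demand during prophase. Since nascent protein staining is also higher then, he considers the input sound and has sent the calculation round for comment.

The predicted surge depends on all the extra mass being newly synthesised. Cells swell in early mitosis, and accompanying solutes, possibly ions, may be getting charged to his budget as macromolecules. Higher protein staining does not settle this, since translation can increase without causing the extra slope. Switching to dry mass would still count solutes. He should remeasure the input as follows.

1. Weigh cells about every minute in vehicle or the sodium–proton exchange inhibitor EIPA. Begin with 10 µM, added one to four hours before mitosis and maintained.
2. Settle on a dose that suppresses swelling, judged by volume or density, while preserving G2 growth. Time entry independently of swelling.
3. Fit the final 30 minutes of G2 and opening 15 minutes of mitosis, dividing each slope by its window's mean mass. Use sliding fits of 4–10 minutes to confirm that the mitotic window ends before the slowdown approaching metaphase.
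4. Compute each cell's mitotic-to-G2 ratio. The vehicle mean minus the EIPA mean estimates the swelling-associated contribution.
5. Give both groups ten-minute O-propargyl-puromycin pulses. Identify prophase cells by phospho-histone H3 together with cyclin A, and normalise to G2 cells in the same sample. Avoid mitotic arrest, which suppresses growth.

The last step decides whether the new ratio is usable. If translation is unchanged, he should scale his G2 cost by the inhibited ratio and report translation separately. An excess that disappears should leave the net biomass term, while one that survives makes extra biosynthesis more plausible. If translation falls, the contributions remain unresolved, as does the surge.

He should not subtract a standard percentage, because cell types and even stocks differ. This control rests on few cells from one line, and EIPA also alters intracellular pH and macropinocytosis. Secretion remains uncounted, and the near-zero accumulation around anaphase should stay in the model.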